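Why would a rich milk drink seem to rehydrate better than it does? Because retention is scored as intake minus urine, and water held in the bowel by unabsorbed carbohydrate counts as kept, even when it leaves in stool.

My seaweed reading is similar. A calcium pellet from a mild extract gets weighed as alginate, though it contains much else, including fucose-rich polysaccharide. In each case, bookkeeping assigns a mixed quantity to a single heading.

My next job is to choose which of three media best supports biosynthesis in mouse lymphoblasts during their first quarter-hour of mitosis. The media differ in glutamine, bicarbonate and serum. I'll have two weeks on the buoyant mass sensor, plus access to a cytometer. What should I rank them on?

Raw mass gain would be my pellet. Cells swell in that window, and the accompanying solutes, possibly ions, would be booked as synthesis, like stool water booked as retained. If swelling differs between media, which I can only suspect, I could pick the wrong winner.

Higher protein synthesis wouldn't clear the winner, since swelling can raise the slope alongside it. I can't collect this extra material as one collects stool, so I'll suppress it. Each medium gets vehicle and EIPA arms, starting at 10 µM three hours before mitosis. I'll verify reduced swelling, intact G2 growth and unchanged O-propargyl-puromycin incorporation in each, then rank on the inhibited slopes divided by cell mass.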